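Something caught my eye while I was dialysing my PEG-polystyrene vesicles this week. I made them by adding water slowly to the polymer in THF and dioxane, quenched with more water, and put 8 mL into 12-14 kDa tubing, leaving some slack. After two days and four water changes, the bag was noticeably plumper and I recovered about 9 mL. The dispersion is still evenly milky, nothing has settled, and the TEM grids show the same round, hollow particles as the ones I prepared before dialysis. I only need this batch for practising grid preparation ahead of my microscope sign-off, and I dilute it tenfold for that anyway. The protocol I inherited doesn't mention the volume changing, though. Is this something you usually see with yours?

Yes, that's normal for this kind of dialysis, and your batch sounds fine. The THF and dioxane inside the bag draw water in by osmosis, and early on the water enters faster than the solvents leave. Going from 8 to 9 mL is a modest gain, and it's exactly what the slack is for. An evenly milky dispersion with no sediment and unchanged particles by TEM is what you'd hope to see, since the polystyrene walls are glassy after quenching and hold their shape well.

The only consequence is that the sample is about 11% more dilute, which you won't notice on a grid, so carry on with your usual tenfold dilution. It's worth adding a line to the protocol so that the next person expects the swelling and leaves room for it too.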